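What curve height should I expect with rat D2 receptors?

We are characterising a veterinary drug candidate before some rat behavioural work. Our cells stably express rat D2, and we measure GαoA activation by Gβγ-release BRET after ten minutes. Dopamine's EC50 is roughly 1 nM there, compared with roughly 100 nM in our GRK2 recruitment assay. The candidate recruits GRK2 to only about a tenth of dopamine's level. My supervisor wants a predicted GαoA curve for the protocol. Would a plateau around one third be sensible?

Draw it at full height, around 95-100% of dopamine. The hundredfold gap between your dopamine potencies points to a large receptor reserve. A small amount of receptor activation is enough to max out the GαoA sensor, whereas GRK2 recruitment gets little such help.

You can see why from the operational model. With a slope of one, the fractional plateau is τ/(1 + τ), where τ is efficacy in that system. Values of 30 and 300 give about 97% and nearly 100%, so a tenfold difference disappears into the noise. Scaling the GRK2 maximum up to one third allows for far too little amplification.

When you run it, go up to about 10 µM and let the top of the fit float. Experience across labs is mixed, and your rat line may behave differently, so include aripiprazole as a weak agonist control. If it equals dopamine, take your efficacy estimate from Gαi1 or arrestin measurements at the same time point.

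Also avoid assuming full agonism in the animals, because responses may be partial in native tissue.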